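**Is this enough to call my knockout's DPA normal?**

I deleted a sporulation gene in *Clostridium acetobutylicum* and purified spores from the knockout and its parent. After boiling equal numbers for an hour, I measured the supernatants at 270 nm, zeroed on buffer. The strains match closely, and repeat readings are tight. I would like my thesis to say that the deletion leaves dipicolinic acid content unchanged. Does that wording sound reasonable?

Not yet. Spores with almost no DPA can give high A270 before any heating, because other compounds absorb there too. Repeat readings simply repeat that bias.

Split every preparation, boil half for an hour, and leave half at 37°C. Pellet both and calculate ΔA270 = boiled − unboiled. A high starting value that barely rises is your warning. Then confirm DPA in both supernatants by terbium fluorescence (excitation 270 nm, emission 545 nm), trusting it if added DPA is recovered. How often this background occurs in your species is unknown, so check directly.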